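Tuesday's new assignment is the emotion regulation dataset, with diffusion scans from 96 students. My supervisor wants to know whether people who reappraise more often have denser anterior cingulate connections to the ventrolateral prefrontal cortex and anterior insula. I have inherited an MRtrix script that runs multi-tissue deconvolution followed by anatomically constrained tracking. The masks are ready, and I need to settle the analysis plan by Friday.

I cannot take low counts at face value, because front-to-back bundles in deep frontal white matter can swamp these lateral fibers and redirect streamlines. I will run the script unchanged first. If the routes appear reliably, that will do.

If they are scarce amid mostly front-to-back orientations, I will align participants and divide each direction's amplitude, voxel by voxel in that crossing, by its between-participant standard deviation. That lifts faint, consistent orientations. Then I will refit harmonics and retrack. This is untested with our multi-tissue model, so I will check that gains are selective and report both runs.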